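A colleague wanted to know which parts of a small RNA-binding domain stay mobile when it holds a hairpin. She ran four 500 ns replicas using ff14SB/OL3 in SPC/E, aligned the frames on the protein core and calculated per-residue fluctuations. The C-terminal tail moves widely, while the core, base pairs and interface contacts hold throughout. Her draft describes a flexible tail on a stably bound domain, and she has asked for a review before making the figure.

Read the force field and water model first, because they determine how much suspicion a moving tail deserves. Here they are ff14SB/OL3 and SPC/E, and her ordinary interpretation stands.

Mobile termini can mislead when ff19SB/OL3 is paired with polarizable O3P water. That combination can disorganize a bound protein from its ends, long loops and metal sites, so that deterioration passes for wider sampling. A separate concern applies to OPC, in which an interface or intricate RNA fold can come apart during microsecond runs. She used neither water. SPC/E has fixed charges and has largely preserved such structures where tested, and her own contacts persist to the last frame. There is no reason to rebuild the system or discard the tail motion.

She should make the figure as planned. Average each residue's fluctuation over the four replicas, plot it against residue number and show the spread between replicas. The caption should state the alignment, parameters and run length. She can then report that the tail is flexible and the domain remains bound over the simulated 500 ns.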